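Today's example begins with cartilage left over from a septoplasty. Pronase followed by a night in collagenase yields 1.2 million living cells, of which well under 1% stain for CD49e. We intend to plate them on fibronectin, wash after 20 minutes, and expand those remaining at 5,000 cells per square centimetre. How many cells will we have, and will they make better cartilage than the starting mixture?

A quick answer of twelve thousand progenitors could be fiftyfold too low in number, and wrong about what the cells are. Even the articular rate of 10% falls well short. Fibronectin holds more than progenitors, and CD49e staining does not predict who sticks.

For septum, start from 0.55 times the input, which is 660,000 cells. Allow 35–70%, and prepare for the top: 840,000 divided by 5,000 is 168 square centimetres. Verify the yield by subtracting washed-off cells from input and by counting under the microscope.

Will they be better? Do not let CD44 or CD90 persuade you, because both climb in culture whether you select or not. Overall growth is similar too, and no matrix benefit over unsorted cells has been shown.

So save the unattached cells and some unsorted digest. At matching passage, measure glycosaminoglycan in alginate, collagens I and II, and differentiation into bone, fat and cartilage. Collagen results conflict, as do results on the unattached cells' multipotency. The evidence is thin and laboratories disagree, so repeat this with several donors of your own.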